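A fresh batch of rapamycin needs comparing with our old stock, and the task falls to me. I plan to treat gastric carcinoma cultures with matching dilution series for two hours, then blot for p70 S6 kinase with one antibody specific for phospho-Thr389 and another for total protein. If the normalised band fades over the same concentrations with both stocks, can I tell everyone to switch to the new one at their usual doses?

What could be in this band? Trouble arises when an antibody accepts either or both of two neighbouring phosphates. The 4EBP1 Thr37/Thr46 antibody does that, and in gastric carcinoma cells high-dose rapamycin raises the single form while lowering the double. Mine reports one phosphate, at Thr389, so a weaker band means less phosphorylation there. Ordinary densitometry answers my question. I will divide phospho-Thr389 by total kinase, express each dose relative to vehicle and fit both curves. Matching curves clear the new batch for use at our usual doses.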